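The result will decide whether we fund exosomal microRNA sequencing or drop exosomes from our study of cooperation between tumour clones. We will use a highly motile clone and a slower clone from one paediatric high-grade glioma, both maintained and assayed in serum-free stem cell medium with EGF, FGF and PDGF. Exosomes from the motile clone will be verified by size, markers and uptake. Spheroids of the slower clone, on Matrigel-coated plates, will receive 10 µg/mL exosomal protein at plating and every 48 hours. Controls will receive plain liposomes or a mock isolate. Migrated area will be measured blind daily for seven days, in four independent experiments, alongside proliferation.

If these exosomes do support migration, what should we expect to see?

A larger migrated area could reflect more cells as well as faster movement, since even a small growth advantage compounds over seven days. However, proliferation is being measured, and daily imaging will show whether spreading precedes any difference in cell number. Medium proteins carried through the isolation, or added lipid, could also stimulate spreading, but the mock isolate and liposomes address those explanations. Failed delivery is unlikely to conceal an effect, given verified uptake and repeated dosing.

The assay medium is harder to dismiss. EGF, FGF and PDGF all promote glioma cell motility through pathways that include ERK and PI3K, and stem cell media supply them generously. Matrigel adds integrin stimulation. Exosomal cargo, including microRNAs that relieve inhibition of these pathways, may act on the same machinery. If the medium already drives the slower clone near its own maximum speed, a real exosomal signal would add little. Being slower than its sister clone does not establish that it has room to respond, because its limit could lie in adhesion or the cytoskeleton. Both controls contain the same growth factors, so all groups could spread alike, and four repeats would simply reproduce that ceiling.

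Lowering the growth factors during the assay should reduce background movement and leave room for a response. Complete withdrawal for a week could instead compromise survival, making improved viability look like migration.

Even if the exosomes support migration, there is therefore a substantial risk of seeing little or no difference in the present medium. Masking is plausible rather than certain, but enough to make a negative result unsafe for the funding decision. Run the same groups in parallel with growth factors reduced to the lowest level that maintains viability. A real effect should appear most clearly there, as earlier and wider outgrowth than in both controls without a matching rise in proliferation. Fund sequencing if that pattern appears, and do not drop exosomes on a null result in complete medium alone.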